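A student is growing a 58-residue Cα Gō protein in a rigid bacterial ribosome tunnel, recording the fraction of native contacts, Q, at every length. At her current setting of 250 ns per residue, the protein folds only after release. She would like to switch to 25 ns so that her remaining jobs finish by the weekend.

Question 1. Does folding after release make the switch safe?

No. The chain still needs time to travel down the tunnel. Faster additions can raise Q, seemingly by packing residues together.

Question 2. How should she decide?

She should compare mean Q at each length, with error bars from 30 to 50 independent runs per setting. If 25 and 250 ns disagree, she should reject 25 and check 250 against 2,500 ns.

Question 3. Would higher Q prove packing?

No, the evidence for that mechanism is slim. She can halt growth and see whether the additional contacts fade.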